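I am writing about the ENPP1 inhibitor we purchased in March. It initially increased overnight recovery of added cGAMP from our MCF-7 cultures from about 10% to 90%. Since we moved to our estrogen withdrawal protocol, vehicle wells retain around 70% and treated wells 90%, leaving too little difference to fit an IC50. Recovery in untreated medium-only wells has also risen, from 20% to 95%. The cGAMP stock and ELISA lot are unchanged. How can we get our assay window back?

Your original window probably came mostly from ENPP1 in the serum, since medium alone destroyed 80% of the cGAMP. Estrogen withdrawal usually uses charcoal-stripped FBS, which can lack that activity even though stripping is meant to remove small molecules. That fits your 95% medium-only recovery, leaves just the modest contribution from MCF-7 cells, and means any earlier IC50 largely reflected bovine enzyme.

To confirm, incubate cGAMP overnight in cell-free withdrawal base medium with your old FBS, stripped serum or no serum, each with and without inhibitor. Match the serum percentages. Inhibitor-sensitive loss only with the old FBS would settle it.

The fix depends on what you want the IC50 to describe:

1. For cellular ENPP1 under estrogen withdrawal, keep the new medium, since its low background is an advantage. Try doubling the cells per well, halving the volume and sampling at 24, 48 and 72 hours. If your spike is micromolar, lower it toward 100 nM so that more of it is consumed. I would start here.
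2. For cellular potency in any human line, use an ENPP1-high line such as MDA-MB-231 in the same medium. If you need MCF-7 and the first option falls short, overexpress ENPP1.
3. For potency against soluble enzyme, titrate recombinant human ENPP1 into cell-free withdrawal medium. This is the quickest route to a clean curve. Returning to regular FBS should also restore the window, but brings back estrogens and bovine enzyme.

Aim for 20 to 40% recovery in vehicle wells, then run about ten threefold inhibitor dilutions with matched DMSO. Include time-zero and medium-only controls, and fill the outer wells with PBS, since evaporation inflates recovery. With this much depletion, fit rates calculated as the negative natural log of the fraction remaining divided by time, because raw recovery overestimates the IC50.

Loss that persists at saturating inhibitor may be cellular uptake, so let the plateau float. Once the assay works, reserve that serum lot. Stripped sera may not all behave alike, so check any replacement in cell-free wells.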